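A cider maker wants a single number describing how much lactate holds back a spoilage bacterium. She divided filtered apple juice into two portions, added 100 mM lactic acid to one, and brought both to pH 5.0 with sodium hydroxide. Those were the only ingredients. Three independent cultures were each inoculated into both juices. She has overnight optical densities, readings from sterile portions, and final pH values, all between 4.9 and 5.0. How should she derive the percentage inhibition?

Subtract each juice's blank, then divide treated by untreated. Within the instrument's linear range, a reading is OD = b + kN, where b is background and N is biomass. Subtraction removes b and division cancels k, giving R = N(treated)/N(untreated).

Adding strong buffer would complicate this. Its independent effect would cancel, but any extra inhibition arising only alongside acid would stay in the numerator, requiring tests at several buffer levels, including zero. Her juice received no buffer, so there is no such term. She can report 100(1 − R), averaged across cultures, with its spread.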